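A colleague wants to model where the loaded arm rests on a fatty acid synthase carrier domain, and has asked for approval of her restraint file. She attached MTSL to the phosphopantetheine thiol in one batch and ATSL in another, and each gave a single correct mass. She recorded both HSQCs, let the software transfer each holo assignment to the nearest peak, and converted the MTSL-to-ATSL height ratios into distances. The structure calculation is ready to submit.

Dividing by an ATSL spectrum is routine, but it assumes that both labels leave the arm in the same conformations. On phosphopantetheine, ATSL can restrict motion and create two long-lived states of identical mass. The amides with the strongest enhancements may then appear twice, and nearest-peak assignment will silently choose one component. With about half the proper denominator, the ratio roughly doubles and the model places the arm too far away.

This behaviour has little documentation and may not affect her domain. She can look for unassigned partner peaks today. I would hold the calculation and rebuild the restraints against reduced MTSL, which is only one hydrogen away from the radical.

1. Keep the holo HSQC for comparison. If fresh sample is needed, treat reductant-free protein with tenfold excess MTSL for 16 hours at 20 °C, run size exclusion and verify the mass.
2. Finish the paramagnetic experiments, including an amide proton R₂ series starting near 0, 8, 16 and 24 ms and tuned to the decay.
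3. Add fivefold excess ascorbic acid from a 200 mM stock to that very tube, and allow two hours at 25 °C. Do not use DTT or TCEP, which remove the tag.
4. Check the pH, wait until the restored peaks stop growing, and rerun the experiments.
5. Count peaks against holo and compute Δδ = √(0.5ΔδH² + 0.1ΔδN²). Expect small shifts, and discard any doubled reference even if ZZ-exchange shows nothing. If sticking is suspected, label the arm's two amides by co-expression with a phosphopantetheinyl transferase and compare their ¹⁵N relaxation with holo.
6. Derive restraints from Γ₂ = R₂(paramagnetic) − R₂(reduced).

In the model, a vanished peak should mean only a transient approach within roughly 10 Å. Broadening within about 12 Å of the attachment serine cannot establish a resting site, because an unrestrained arm produces it as well.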